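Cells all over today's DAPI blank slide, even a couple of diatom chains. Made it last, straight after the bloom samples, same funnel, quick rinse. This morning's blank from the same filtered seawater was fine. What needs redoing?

Redo the blank, and possibly any low-count samples that followed a bloom sample through that funnel. This is almost certainly carryover, since diatom chains wouldn't appear in filtered seawater within a day and this morning's blank was clean. The bloom slides are probably usable.

1. Take the funnel apart and wash it with lab detergent, especially the bottom rim that touches the membrane, where cells collect. Clean the support and forceps, replace the backing filter, and rinse everything well with 0.2 µm filtered deionised water.
2. Make a new blank with the same seawater, DAPI and volume. If it is clean, there is no need to remake your solutions.
3. If it still has cells, try another funnel with freshly filtered water and stain and new tips. A pipette tip used on the bloom could have contaminated either bottle since the morning. Wipe the objective and use fresh mounting oil too.
4. Count the dirty blank and compare its cells per field with each sample slide, doing bacteria and diatoms separately. This gives a rough measure of what a quick rinse leaves behind. If it is under about 5% of a sample's count, I'd keep that slide and note it.
5. Remake slides where it is more than that, particularly dilute samples run after dense ones. The first sample after the clean blank is safe from this carryover, as is anything run before the bloom samples.

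Don't subtract the dirty blank from your counts, because carryover differs from slide to slide. Keep the remaining fixed samples cold and dark, and do any remakes today or tomorrow, as counts fall during storage. If no sample is left, flag the affected counts as possible overestimates.

Next time, work from the most dilute to the densest samples and rinse the lifted funnel three times between them, including its underside. Keep running that final blank, since it tests your rinsing.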